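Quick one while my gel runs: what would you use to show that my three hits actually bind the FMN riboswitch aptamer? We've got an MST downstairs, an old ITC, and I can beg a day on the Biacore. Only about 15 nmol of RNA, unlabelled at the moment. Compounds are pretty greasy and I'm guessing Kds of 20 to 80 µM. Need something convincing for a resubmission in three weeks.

I'd use the Biacore, backed by FMN competition to show that binding is at the pocket. Skip the ITC, since one run at those Kds could take all your RNA.

- Biotinylate 1 to 2 nmol at the 3′ end with periodate and biotin hydrazide. Refold with Mg and capture about 2,000 RU on a streptavidin chip, expecting only 10 to 20 RU of signal.
- Put a binding-dead mutant or unrelated structured RNA on the reference channel, because greasy compounds stick.
- Run in HEPES pH 7.5, 100 mM KCl, 5 mM MgCl2, 0.05% Tween 20 and matched 3% DMSO, with solvent correction.
- Inject duplicate twofold series from about 2 to 250 µM. Check solubility beforehand, and distrust responses well above the calculated maximum.
- Inject FMN last, as it dissociates slowly, then repeat the hits with FMN present. Pocket binders should lose their signal.

Start this week with FMN fluorescence, which the unlabelled aptamer quenches. Preincubate about 50 nM RNA with compound, add 30 nM FMN, equilibrate, and look for higher fluorescence, with no-RNA controls for interference. Weak hits may give only partial curves.

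If SPR is too sticky, use MST with about 20 nM 3′ Cy5-labelled RNA, watching for aggregation. Order the dye hydrazide with the biotin so switching costs you only days.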